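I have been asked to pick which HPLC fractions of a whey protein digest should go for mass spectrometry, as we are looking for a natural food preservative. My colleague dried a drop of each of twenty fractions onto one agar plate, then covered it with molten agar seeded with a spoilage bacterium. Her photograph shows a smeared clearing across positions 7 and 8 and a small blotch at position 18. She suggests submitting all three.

Before I book the instrument, I need to know whether these are really three hits. A peptide that barely enters agar could have been washed from one dried drop across the others during pouring. Even the distant blotch could be real activity from fraction 7, so reading off grid positions might waste two analyses.

I will let a seeded overlay set first, then spot about 5 µl of each fraction onto it, with a matching solvent control. That removes the flow. Only fractions that inhibit there, beyond any solvent effect, will go forward.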